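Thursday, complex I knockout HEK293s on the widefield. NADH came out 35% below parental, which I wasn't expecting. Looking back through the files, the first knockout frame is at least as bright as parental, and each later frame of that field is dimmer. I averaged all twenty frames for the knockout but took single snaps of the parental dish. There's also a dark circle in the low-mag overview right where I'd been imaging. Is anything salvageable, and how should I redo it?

You photobleached the knockout field, and the first frames are probably salvageable. The steady fading and the dark circle both point to light exposure, so averaging twenty frames pulled the knockout down while the parental snaps escaped. Discard the 35% figure.

Reanalyze using only the first frame of each knockout field against the parental snaps, provided exposure, gain and lamp settings matched. Subtract a cell-free background from each, and exclude fields overlapping an earlier exposure. Equal or higher NADH is what you'd expect from losing complex I. Treat the result as preliminary, though, especially if it's one field or you focused under UV.

For the repeat, plate both lines at matched density on coated glass, and change to fresh phenol red-free medium an hour beforehand. Keep them at 37°C with stable pH. Match the supplements too, especially pyruvate, which knockouts are often given and which lowers cytosolic NADH.

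Use a spare field to set the dose. Start around 10% lamp power, 100 to 200 ms and 2 by 2 binning, take twenty frames, and adjust until the total loss is under about 5%. Check both lines, since they may bleach differently. If that leaves too little signal, bin further or accept more fading in the test, as only the first exposure has to be clean.

Then focus in transmitted light and take one snap per fresh field, with identical settings and the shutter closed between snaps. Space fields farther apart than the width of that dark circle, because the illuminated area usually exceeds what the camera sees. Collect about ten fields per dish, alternating lines, on three separate days.

Finish with 1 µM rotenone for five to ten minutes and image new fields. Parental cells should brighten while the knockout barely moves, which confirms the defect even if baselines are similar. If parental cells don't respond, check medium background and your filter set before interpreting the comparison.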